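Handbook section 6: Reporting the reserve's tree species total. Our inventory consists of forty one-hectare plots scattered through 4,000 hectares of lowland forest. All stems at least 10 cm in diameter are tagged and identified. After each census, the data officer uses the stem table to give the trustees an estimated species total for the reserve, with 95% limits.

1. Fit the logseries to the observed s species and n stems, since these carry our information: s = α ln(1 + n/α).
2. Scale up with ω = 40α/n and S = α ln(1 + 4000/ω).
3. Set U = S − s, x = 40/(40 + ω) and X = 4000/(4000 + ω).
4. Report S ± 1.96√V, conditional on the model. V ≈ U + (U/α − X + x)²α/(s/α − x) includes unseen species and fitting uncertainty.
5. Never substitute Fisher's variance, which approaches α ln 2. It ignores our 1% coverage, understating the standard error about three- to fivefold.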